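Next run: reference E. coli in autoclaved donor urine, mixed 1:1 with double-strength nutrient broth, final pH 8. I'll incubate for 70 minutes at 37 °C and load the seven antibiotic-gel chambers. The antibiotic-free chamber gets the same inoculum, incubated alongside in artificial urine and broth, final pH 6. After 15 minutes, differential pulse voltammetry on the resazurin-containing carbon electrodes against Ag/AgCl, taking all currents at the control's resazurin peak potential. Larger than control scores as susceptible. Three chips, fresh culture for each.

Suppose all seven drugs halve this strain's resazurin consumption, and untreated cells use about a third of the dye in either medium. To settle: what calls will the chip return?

Expect seven resistant calls on all three chips, all of them wrong.

The biological difference is modest. The control keeps about two thirds of its dye and the treated chambers keep about five sixths, so with matched media the test currents would be roughly 25% higher.

Could the pH mismatch erase that margin? Resazurin reduction takes up protons, so its peak moves negative as pH rises, by roughly 60 mV per unit. At pH 8, the test peaks will sit around 120 mV from the potential being read. A differential pulse peak is only of the order of 100 mV wide at half height, so that reading falls far down its flank. Losing just 20% of the peak current would cancel the drug effect, and this shift should cost well over half. Every test chamber will therefore read below the control, and replicates will repeat the error.

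Change before running: make the antibiotic-free control from the same donor urine and broth culture as the tests. Locate each chamber's own peak and compare baseline-corrected heights. All seven should then score susceptible.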